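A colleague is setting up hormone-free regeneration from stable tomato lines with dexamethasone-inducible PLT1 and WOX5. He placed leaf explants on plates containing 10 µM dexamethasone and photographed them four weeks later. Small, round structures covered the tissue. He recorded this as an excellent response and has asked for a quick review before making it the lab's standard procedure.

Adding dexamethasone to the plate is the customary way to induce, but in these lines it produces structures that remain stuck at the globular stage. His photographs therefore say little about whether he will get plants.

He should confine induction to one spot. To do so, he can gel 10 µl droplets of sterile 1.6% alginate in 1% calcium chloride, equilibrate them in liquid culture medium for more than an hour, and load them in medium with 10 µM dexamethasone. A bead then sits on top of each young leaf, on its adaxial side, while the plate contains no inducer or hormones. A smaller crop of embryos should emerge in about a month. Once they have cotyledons, he can move them to inducer-free medium, where they can develop into complete plants.

The benefit has not been quantified, and it could reflect either less competition or a lower total dose. Before adopting a standard, he should run solvent-only beads and his present plates alongside, ranking treatments by cotyledonary embryos and rooted plants per explant.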